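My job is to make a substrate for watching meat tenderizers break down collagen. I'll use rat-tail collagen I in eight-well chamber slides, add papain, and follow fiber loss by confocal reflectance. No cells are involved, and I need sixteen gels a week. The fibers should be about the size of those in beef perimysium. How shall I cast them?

I'm asking a dissolved building block to recover the form that it had in tissue. What reassembles depends on the solution around it, including how much free space there is. Left in buffer, my collagen will make its finest mesh, and digesting those threads could give me a flattering picture of what papain does to bundles.

Gelling at 4 °C would help, but less than crowding does. The known route to long, thick bundles is 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. I mustn't substitute a heavier PEG, which at that occupancy gives shorter, thinner fibers, possibly through viscosity.

I'll first measure fibers in Picrosirius red-stained beef. Then I'll mix 2.25 mg/mL collagen, pH 7.5, equally with PEG in PBS, trying final concentrations around 200 mg/mL. After an hour at 37 °C and two washes, I'll keep whichever recipe best matches the tissue.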